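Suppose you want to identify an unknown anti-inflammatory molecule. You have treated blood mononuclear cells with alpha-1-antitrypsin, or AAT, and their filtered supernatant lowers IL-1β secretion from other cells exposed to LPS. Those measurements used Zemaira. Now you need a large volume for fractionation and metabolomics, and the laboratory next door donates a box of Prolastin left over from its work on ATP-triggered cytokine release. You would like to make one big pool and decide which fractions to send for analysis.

The activity of such filtrates tracks how much of AAT's only cysteine, Cys232, carries a free thiol. Zemaira is purified with a reducing step and has plenty. Prolastin has little, and changing its buffer will not help. Your big pool would therefore probably contain no activity to chase. Nor can the neighbors vouch for it, because with ATP the ranking reverses and oxidized AAT is the active form.

So qualify the protein before scaling up. After buffer exchange, measure each lot with a fluorimetric thiol assay, subtract the blank, and divide by protein molarity. Remember that 4 mg/ml is about 77 µM. There is no validated cutoff, so compare with your original active lot.

Then make a small batch, measure its thiols straight after filtration, and confirm that it suppresses IL-1β. That check matters because the association rests on few donors. Fractionate only active material, keeping inactive Prolastin filtrate as a comparator. Small thiols are sensible candidates, but the mediator is unidentified, so let each fraction's activity guide you.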